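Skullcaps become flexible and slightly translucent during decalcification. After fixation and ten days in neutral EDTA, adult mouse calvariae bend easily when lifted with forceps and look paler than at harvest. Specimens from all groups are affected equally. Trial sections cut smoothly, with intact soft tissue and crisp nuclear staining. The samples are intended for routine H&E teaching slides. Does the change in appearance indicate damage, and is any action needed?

No, this is how properly decalcified calvariae should look, and no corrective action is needed. Mineral makes bone rigid and opaque, so removing it leaves a thin, flexible, slightly translucent sheet of collagen. The pallor also reflects blood pigment fading and washing out. Smooth cutting, intact soft tissue and crisp nuclei confirm that both fixation and decalcification worked.

Since the trial sections cut well, take the remaining skullcaps of similar size out of EDTA. Wash them in running water or several changes of PBS for an hour or two, because residual EDTA can precipitate in alcohol. Then process to paraffin as you did for the trial, or hold them in 70% ethanol until convenient.

The softened bone can curl or pick up forceps marks, so lift it by an edge and process it between biopsy sponges without squashing the dome. For teaching slides, cut coronally across the parietal bones and embed with the cut face down. Sections at about 5 µm will show the sagittal suture, inner and outer tables, and marrow spaces together. Keep the same ten-day schedule for the next batch.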